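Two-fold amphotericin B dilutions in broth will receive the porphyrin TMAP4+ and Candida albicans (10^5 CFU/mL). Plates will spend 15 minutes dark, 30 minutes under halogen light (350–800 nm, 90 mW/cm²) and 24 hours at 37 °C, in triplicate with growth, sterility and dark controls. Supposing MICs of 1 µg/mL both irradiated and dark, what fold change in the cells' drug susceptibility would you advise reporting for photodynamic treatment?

Let's follow what the lamp does to everything in the well. We intend it to excite the porphyrin, but amphotericin B is already there, and its seven conjugated double bonds absorb strongly at roughly 360–410 nm, inside our lamp's range. That same polyene chain is readily oxidized, and we have mixed it with a photosensitizer that generates singlet oxygen. Breaking the conjugation costs the drug its antifungal activity.

Could we lose enough to matter? Destroying half shifts the MIC by a whole dilution. We deliver 90 mW/cm² for 1,800 seconds, or 162 J/cm². Only a small share of halogen output is violet or ultraviolet, and broth will quench some oxidants, but the porphyrin also harvests visible light, and we have only about 1 µM drug. Substantial loss is likely, and it happens before nearly all of the 24-hour incubation.

So our dark wells hold roughly the labelled dose, while our irradiated wells probably hold less. If half survived, an apparent MIC of 1 µg/mL would really be 0.5, concealing two-fold sensitization. Our growth, sterility and dark controls cannot reveal that.

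We should therefore report no fold change in the cells' susceptibility yet, only that the nominal MIC was unchanged under co-irradiation. To get the real figure, we irradiate cells with porphyrin first, add amphotericin afterwards, and compare with dark-treated cells at matched viable counts. Alongside, we irradiate cell-free drug with and without porphyrin, then measure what remains by HPLC or by its MIC against fresh cells in the dark.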